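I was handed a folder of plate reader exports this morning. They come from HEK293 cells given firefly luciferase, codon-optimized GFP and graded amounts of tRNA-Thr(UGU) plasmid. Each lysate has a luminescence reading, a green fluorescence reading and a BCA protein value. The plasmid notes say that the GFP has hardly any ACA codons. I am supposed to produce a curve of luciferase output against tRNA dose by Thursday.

My reflex is luminescence over fluorescence, but this tRNA is scarce in HEK293 and can lift GFP despite the near absence of ACA. If both signals rose equally, I would draw a flat line through a real effect. So I will divide each signal by its BCA value, then by the corresponding zero-dose ratio, and draw two curves. BCA cannot correct for delivery, so I need to average separate transfections. GFP goes into a denominator only if its own curve stays level, which no codon count can promise me.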